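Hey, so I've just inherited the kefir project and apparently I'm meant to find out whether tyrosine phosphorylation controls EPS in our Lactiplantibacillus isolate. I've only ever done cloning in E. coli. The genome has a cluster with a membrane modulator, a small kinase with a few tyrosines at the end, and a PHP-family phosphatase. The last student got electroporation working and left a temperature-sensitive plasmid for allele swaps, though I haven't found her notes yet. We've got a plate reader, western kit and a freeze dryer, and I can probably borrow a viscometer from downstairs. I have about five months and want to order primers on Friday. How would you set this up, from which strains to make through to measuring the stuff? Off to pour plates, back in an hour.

I'd make a Walker A lysine-to-alanine mutant (find the lysine by alignment), a phosphatase deletion and the double, all with the tail intact. Save tail tyrosine-to-phenylalanine changes for later, as they can break subunit contacts and mimic phosphorylation. A kinase deletion is optional, since export may need the protein even without its activity. Check the genome for a second EPS cluster first, as it could mask your phenotypes.

For Friday, design primers for 1 kb homology arms, plus screening primers outside them. Keep deletions in frame, preserve neighbouring ribosome binding sites, and order a synthetic fragment for the substitution. Sequence the plasmid and ask the last student for her protocol. Typically you transform at 28 to 30°C, select integrants at 37 to 42°C, then passage cool without antibiotic and screen sensitive colonies. Allow two to three months, building the singles in parallel. If swaps stall, prioritise deleting each gene and supply the variants on a plasmid.

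Meanwhile, practise on wild type in semi-defined medium, since MRS contains interfering mannan. Grow three independent cultures for 24 to 48 hours at 30°C. Clear supernatants with 10% TCA, precipitate with three volumes of cold ethanol, dialyse for three days, freeze-dry and assay by phenol-sulfuric acid against glucose. Include uninoculated medium, normalise to OD, and extract pellets with 50 mM EDTA for cell-bound EPS. Viscometry helps reveal chain length changes.

Finally, blot bead-beaten lysates for phosphotyrosine, blocking with BSA rather than milk, and for kinase abundance (you'll need an antibody or N-terminal tag). The double should lose the phosphatase mutant's signal and match the lysine mutant's EPS. More EPS from the lysine mutant and less from the phosphatase deletion means phosphorylation inhibits production, and the reverse means it stimulates. Restoring both by complementation would make your case.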